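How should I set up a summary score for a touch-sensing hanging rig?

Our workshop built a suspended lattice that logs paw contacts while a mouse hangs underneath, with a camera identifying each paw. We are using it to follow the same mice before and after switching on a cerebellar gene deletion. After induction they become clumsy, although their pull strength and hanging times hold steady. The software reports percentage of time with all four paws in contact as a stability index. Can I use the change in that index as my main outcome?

The preserved pull strength is what stands out. Your mice can still clamp on, and strong ataxic mice tend to do just that. Before induction, they are more likely to climb around and hang by the front paws alone. Your index penalises this, so it could rise as coordination deteriorates.

Export the contact logs and extract events in which the hindpaws disconnect while the forepaws remain attached. Tentatively treat a decline from baseline as worsening. Have someone blind to session review the footage and separate out missed grasps and losses that lead straight to a drop.

Then extract the number and total length of stationary periods, where an increase suggests impairment. Check the software's minimum duration, since 3 s would erase many of these short stops. Try 1 s and fix the setting using coded recordings. Divide by hanging time if sessions differ in length.

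Evidence for this interpretation is sparse, so correlate both measures with beam performance using Spearman's coefficient, separately before and after induction. Releases that track poor balance may be failures after all. Uninduced controls will help reveal declining exploration with repeated testing.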